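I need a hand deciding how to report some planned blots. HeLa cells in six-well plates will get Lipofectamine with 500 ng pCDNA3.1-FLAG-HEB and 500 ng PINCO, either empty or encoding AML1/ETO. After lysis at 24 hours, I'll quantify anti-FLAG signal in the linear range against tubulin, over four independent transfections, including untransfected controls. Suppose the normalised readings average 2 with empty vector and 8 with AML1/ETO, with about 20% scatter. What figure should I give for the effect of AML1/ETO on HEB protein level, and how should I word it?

Let's follow HEB from plasmid to band. We put the same amount of HEB plasmid and total DNA into both conditions, and the untransfected lane tells us which signal is really FLAG-HEB. Tubulin comes from every cell, whereas FLAG comes only from transfected ones, so unequal delivery could distort our ratio. But with matched mixtures, we would need a consistent fourfold difference across four transfections to explain the result, which is unlikely. Untransfected cells dilute both readings similarly and cancel out.

Next, the plasmid is transcribed, and the protein is made and degraded. AML1/ETO is a transcriptional regulator, so it could affect output from the CMV promoter, and it also binds HEB, so it could affect turnover. Either would be a real change in FLAG-HEB abundance. That leaves our number intact, but we cannot call it stabilisation or extend it to endogenous HEB.

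Then we lyse the cells, and some nuclear protein may stay in a discarded pellet. To create the whole effect, AML1/ETO would have to make HEB four times more extractable. Its association with chromatin and insoluble nuclear structures would, if anything, tend to do the opposite, and whole-cell SDS lysis avoids the issue. Finally, we read the band in the linear range, so we can divide 8 by 2.

We should report a fourfold increase, worded as: "Co-expression of AML1/ETO increased FLAG-HEB protein, normalised to tubulin, approximately fourfold relative to empty vector in HeLa cells 24 hours after transfection (four independent transfections)." If the 20% scatter is the standard deviation in each group, the 95% confidence interval is roughly threefold to sixfold, and we can calculate the exact interval from the four paired log ratios.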